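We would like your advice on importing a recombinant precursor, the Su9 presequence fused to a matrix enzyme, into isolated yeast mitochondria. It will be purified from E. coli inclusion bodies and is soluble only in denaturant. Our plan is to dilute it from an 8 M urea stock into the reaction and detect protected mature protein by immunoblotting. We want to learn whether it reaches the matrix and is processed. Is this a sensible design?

Yes, import it from urea. Denaturation is a concern when a precursor is already usable in reticulocyte lysate. For DHFR fusions made that way, ammonium sulfate precipitation followed by urea lowers import with the Su9 and Oxa1 presequences and raises it with Atp5, which can hide differences between them.

Your protein is soluble only in denaturant, so there is no usable untreated form to preserve or test alongside it. You are also not ranking presequences. Sharing the Su9 presequence does not tell you how a purified precursor with another passenger will behave.

Prewarm the mitochondria in import buffer with ATP and NADH, and start the reaction by diluting the stock directly into it with prompt mixing. Keep the final urea concentration the same across samples. Stop in ice-cold sorbitol buffer, digest external protein with proteinase K, and add PMSF. Include an input lane and a reaction without membrane potential, since a processed, protected band that depends on the potential is your evidence of import. Go ahead with the urea stock as planned.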